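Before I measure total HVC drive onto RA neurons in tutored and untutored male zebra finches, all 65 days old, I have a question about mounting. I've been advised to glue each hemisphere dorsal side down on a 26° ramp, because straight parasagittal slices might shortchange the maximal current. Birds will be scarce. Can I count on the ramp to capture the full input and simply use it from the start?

No. The ramp is the right thing to try first and may give larger maximal currents, but its advantage has not been quantified. Neither cut guarantees the full input, since axons you cannot stimulate contribute nothing to the response.

You can compare the cuts economically because each bird supplies both. Use a few tutored 65-day males, with one hemisphere flat and one on the ramp, and switch the side and the cutting order from bird to bird. Place the electrodes about 1 mm dorsal to RA and work through the pairs in a set sequence to find the strongest response. Call a current maximal only when raising the stimulus more than threefold fails to enlarge it. Collect single-fiber currents too, and patch several neurons in each slice, as maxima scatter widely.

If the ramp consistently increases maximal currents while single-fiber currents remain alike, it is recruiting more inputs, and you should use it for tutored and untutored birds. Otherwise, check which way you tilted the tissue. If that was correct, cut both groups straight.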